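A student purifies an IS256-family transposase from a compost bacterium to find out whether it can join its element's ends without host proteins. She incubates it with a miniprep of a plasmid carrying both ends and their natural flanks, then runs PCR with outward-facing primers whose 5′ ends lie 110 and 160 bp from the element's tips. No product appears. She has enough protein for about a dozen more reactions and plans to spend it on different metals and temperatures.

**1. What should she change first, and why?**

She should change the donor's topology. Miniprep DNA is mostly supercoiled, which helps some transposases pair their ends but can leave a copy-out/paste-in enzyme with no detectable Figure-eight product. This can happen even when the enzyme prefers supercoiled targets for integration. A metal or temperature screen on that donor could therefore fail in every tube.

**2. How should she set up and read the experiment?**

She cuts the plasmid once in the backbone, leaving the ends and flanks intact, before adding transposase. A digest performed only afterward cannot create missing junctions. Linear donor is her main condition, with an equal amount of supercoiled donor for comparison. Her controls are a linear donor with one end and a reaction with inactive enzyme or no protein.

She starts below 1 micromolar protein, since high concentrations risk aggregation, and samples at several times. After stopping the reactions, she linearizes the supercoiled samples to limit amplification bias. She keeps the outward-facing PCR because joining may be too inefficient to see directly.

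The expected length is 110 + 160 + spacer, or 276–278 bp for a spacer of 6–8 bp. She clones the band and screens a few dozen colonies, as many may not contain junctions. She then matches each sequenced spacer to the donor's flanks. The end whose flank supplied it was the one attacked, and either end may attack.

**3. What can she conclude?**

Verified junctions absent from the controls show that the purified protein joins ends. If none appear, she should test its activity by integrating precleaved ends into a supercoiled target, using oligonucleotides of at least about 25 bp that include the whole subterminal binding site.

Support for the linear preference is limited to endpoint PCR with one enzyme and donor, and it may not apply in cells. To measure it and distinguish relaxation from free DNA ends, she can compare linear, relaxed circular and supercoiled donors by quantitative PCR.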